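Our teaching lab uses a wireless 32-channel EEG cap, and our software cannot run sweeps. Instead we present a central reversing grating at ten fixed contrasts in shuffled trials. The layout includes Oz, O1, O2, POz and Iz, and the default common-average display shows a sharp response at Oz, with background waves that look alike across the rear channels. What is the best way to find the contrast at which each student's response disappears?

Those matching background waves are your best opportunity. The common average is drawn mostly from distant sites, so it leaves them in your data. A nearby reference cancels much of them while sparing part of a sharply peaked response. This depends on scalp geometry, so the reasoning carries over to shuffled trials and wireless caps.

Start by mending bad channels. Next, average the five electrodes you listed and subtract that trace from each channel, which gives you a rough Laplacian at Oz. Expect a smaller peak that may nevertheless stand further above the noise.

Sort trials by contrast, align them to stimulus phase, average, and compute amplitude spectra. At the reversal rate, subtract the mean of the surrounding bins and divide by their standard deviation, omitting the two adjacent bins. Keep the individual channel with the best mean z over the top five contrasts, because the cluster's averaged trace is now flat. Descending in contrast, choose the last nonsignificant level with at least three of the preceding four above 2.33.

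Have students compare repeat recordings under both references to confirm the gain on your hardware.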